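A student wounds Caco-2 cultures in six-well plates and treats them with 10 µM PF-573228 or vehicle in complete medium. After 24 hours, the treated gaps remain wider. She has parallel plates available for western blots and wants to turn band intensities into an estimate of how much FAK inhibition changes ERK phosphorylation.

Let p be the phosphorylated fraction of ERK, with phosphorylation rate constant a and dephosphorylation rate constant b. Then dp/dt = a(1 − p) − bp, which settles at p = a/(a + b).

The pathway diagram assumes that inhibiting FAK only reduces a. Serum inputs could cushion that reduction. However, if b falls proportionally more than a, p rises. Thus the diagram cannot fix the sign.

In Caco-2 cells, phospho-ERK can indeed exceed baseline within an hour and remain high at 24 hours while FAK phosphorylation and migration decrease. Phosphatase loss is an untested explanation, and other systems show decreases or no change. She must therefore determine the sign herself, using two-sided tests.

Both rate constants can drift, so she needs treated and vehicle samples at 1 and 24 hours.

A phospho/total band ratio equals p times a detection factor, which cancels within a blot:

Fold change = (phospho/total, treated) / (phospho/total, time-matched vehicle).

Because ERK can move either way, verifying inhibition requires the same calculation for FAK-pY397. Finally, off-target activity could also alter a or b, so attributing a rise to FAK requires a dose series plus knockdown or an unrelated inhibitor.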